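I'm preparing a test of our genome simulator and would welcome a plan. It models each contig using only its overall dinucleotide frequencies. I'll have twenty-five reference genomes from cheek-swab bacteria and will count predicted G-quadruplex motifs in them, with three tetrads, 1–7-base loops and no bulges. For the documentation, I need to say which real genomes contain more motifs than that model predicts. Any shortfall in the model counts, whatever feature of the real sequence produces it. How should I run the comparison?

Use the standard genome-wide dinucleotide null, which matches the model you want to test.

I would ask for more if you were presenting these bacteria as enriched in a broader sense. In oral genomes, something like 80% of those calls go away when composition is retained within 1-kb windows, so that claim needs results at both scales. You, however, count every shortfall of an overall-composition model, regardless of its source. Preserving local composition would give the null information your simulator doesn't have, and could hide the discrepancy you want to document.

1. Fix the scanning rules, including both strands and the treatment of overlaps, and obtain an observed count for each reference genome.

2. Generate 10–50 randomized versions of each, shuffling across entire contigs while keeping their dinucleotide composition. Don't replace this with length × (GC/2)^12. It undershoots at low GC and overshoots at high GC, and it isn't your model anyway.

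3. Put the randomized versions through the same scanner and average their counts. If hardly any motifs turn up, increase the number of versions and show the raw counts, because the ratio will be unstable.

4. Take that average as a Poisson mean and compute the upper-tail probability, including the observed count itself. Adjust the twenty-five p-values by Benjamini–Hochberg, with your false discovery rate set in advance.

5. For genomes with a significant excess, attach a list of motif sequences present in multiple copies. Repeats sometimes contribute, and your users may want to know about them. Keep them in the totals.

6. Tabulate observed counts, expected counts and adjusted p-values, along with the software versions and random seeds.

Go ahead with that single null, and describe each significant genome as containing more predicted motifs than its overall dinucleotide composition predicts.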